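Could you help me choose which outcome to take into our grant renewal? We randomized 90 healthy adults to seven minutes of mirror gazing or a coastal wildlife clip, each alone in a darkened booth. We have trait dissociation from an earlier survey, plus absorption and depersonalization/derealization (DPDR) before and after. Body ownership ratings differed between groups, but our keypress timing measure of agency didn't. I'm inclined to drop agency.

Keep agency until you have tested it against a reading control. Sitting alone in the dark with a wildlife clip is a mild induction, capable of raising DPDR at average and high trait levels. It could cost you around half the timing difference, although that figure is very uncertain.

1. Fit condition × time × trait to your DPDR scores, allowing for repeated measures. Estimate the clip group's change at low, average, and high trait levels. A rise means your null result cannot rule out an agency effect.

2. Run a follow-up in which controls read a neutral factual article, matching booth, lighting, and duration. Start a short timing task straight after the state ratings, and repeat those ratings afterward.

3. Verify that readers' DPDR stays steady, because this control has had little testing. Score absorption separately, as it may well increase.

4. Add an agency questionnaire, bearing in mind that high dissociators may report low agency even after reading.

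Choose your renewal outcome from the mirror versus reading estimates and their confidence intervals.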